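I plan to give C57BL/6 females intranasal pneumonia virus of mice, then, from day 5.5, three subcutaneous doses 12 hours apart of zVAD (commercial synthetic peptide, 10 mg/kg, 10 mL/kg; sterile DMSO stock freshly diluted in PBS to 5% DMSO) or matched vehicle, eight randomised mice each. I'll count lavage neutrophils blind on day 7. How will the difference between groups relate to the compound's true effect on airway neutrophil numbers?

zVAD is a small, cell-permeable caspase inhibitor made by chemical synthesis. After subcutaneous injection it enters the circulation, and it can alter airway neutrophil numbers by changing cell death and the inflammatory signals that recruit them. Your controls receive the same virus, DMSO, injection volume and handling, so the only systematic difference between groups is what came in the vial.

Since you are counting neutrophils, it is natural to wonder whether that includes endotoxin. Endotoxin is chiefly a problem in materials made in bacteria, and a synthetic peptide has no such source. The amounts are also against it. A 20 g mouse receives 0.2 mg per dose, so even if the powder carried 10 endotoxin units per milligram, that would be roughly 0.2 ng. Driving neutrophils into the airways from a distant injection site generally takes micrograms, thousands of times more, and your mice will already have strong recruitment from the pneumonia. Anything in the PBS or DMSO reaches both groups. Endotoxin is therefore not a credible explanation for a difference here.

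The difference between groups should be a fair estimate of the compound's true effect on airway neutrophils at this dose and time, with no reason to expect it to be systematically inflated or masked. Randomisation spreads variation in infection severity between the groups by chance alone, and blind counting keeps expectation out of the scores. What remains is sampling error from mouse-to-mouse variation and lavage recovery, so eight per group should reveal a large effect but may leave a modest one uncertain.

Report total neutrophils per lavage, with the difference or ratio between groups and its confidence interval. If the treated mice have clearly more or clearly fewer, you can reasonably attribute that change to zVAD.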